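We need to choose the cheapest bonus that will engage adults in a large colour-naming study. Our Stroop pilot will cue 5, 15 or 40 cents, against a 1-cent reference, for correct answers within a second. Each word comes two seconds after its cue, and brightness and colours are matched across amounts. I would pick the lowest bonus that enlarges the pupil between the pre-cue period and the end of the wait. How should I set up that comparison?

That rule could reject every bonus, because in this design pre-target size against a pre-cue baseline misses reward effects even when dilation around the word steepens.

For each participant and amount, regress the average pupil trace on time from −700 to +300 ms around word onset. Subtract the 1-cent slope from each of the others. Rate may not be the essential ingredient, since size immediately after onset also shows reward effects against the last 500 ms before the word.

Take forward the cheapest bonus that reliably steepens the slope.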